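More green cells at higher doses of trans-Ned 19 might suggest that this inhibitor switches on a fluorescent reporter. But the compound itself fluoresces, and can carry reporter-negative cells past a cytometer threshold set with solvent alone.

A falling trace in a tissue-matrix gel might suggest that no fluorescent crosslinks are forming. Yet peroxidase and peroxide reduce the matrix's native fluorescence, possibly by oxidising it, which can conceal a gain. In each case, running the experiment changes the sample's optics in a way that the control never experiences.

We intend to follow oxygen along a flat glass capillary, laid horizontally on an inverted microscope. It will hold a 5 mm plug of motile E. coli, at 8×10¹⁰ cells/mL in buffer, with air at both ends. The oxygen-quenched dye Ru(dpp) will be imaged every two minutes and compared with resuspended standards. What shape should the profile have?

The change that these standards never undergo is sedimentation. In confined droplets, E. coli deprived of oxygen stop swimming and coat the lower surface, cutting the light collected from the dye. A capillary probably behaves likewise. True oxygen should vanish within several hundred micrometres of each end, but the dimmed middle may display a false plateau of oxygen.

The cytometer and gel call for controls given the same treatment. Here, even standards with identical cell density lack the coating, so the affected stretch has to be identified independently.

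1. Take a bright-field image at every time point, and look for a dense central stretch.
2. Confirm at high magnification that its cells are settled and immotile. If there is no such stretch, convert the whole plug.
3. Otherwise, mark its limits in each frame and label it inferred anoxic.
4. Convert intensity only in the two motile ends, checking that oxygen nears zero at each inner boundary.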